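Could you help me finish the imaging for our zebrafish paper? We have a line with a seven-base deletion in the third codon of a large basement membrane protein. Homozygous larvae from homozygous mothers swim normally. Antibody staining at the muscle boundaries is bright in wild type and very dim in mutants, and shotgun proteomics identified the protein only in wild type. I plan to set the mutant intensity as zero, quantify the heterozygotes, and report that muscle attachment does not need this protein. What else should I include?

Make an independent line that deletes the whole gene, and use that as your zero. A frameshift this early can leave up to roughly a tenth of normal protein, probably through initiation at a later in-frame ATG, even behind many out-of-frame ones. Shotgun proteomics can miss that amount entirely. The figure rests on one mammalian protein, so your fish could retain more or none.

While breeding, measure the mutant's mRNA by qRT-PCR, since a preserved transcript keeps translation plausible. Check whether the predicted shorter product retains your epitope, and try a second antibody.

Confirm that the new line lacks the transcript and has no unexpected rearrangement at the locus. Then comes the deciding experiment: stain wild-type, frameshift and deletion larvae together, adding overexposed views of the muscle boundaries. From their respective unsaturated means, W, M and N, calculate the remaining fraction as (M − N)/(W − N). If M matches N across replicates, your original zero was fine.

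Until then, report strongly reduced expression. Your larvae might swim normally because a little protein is enough.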